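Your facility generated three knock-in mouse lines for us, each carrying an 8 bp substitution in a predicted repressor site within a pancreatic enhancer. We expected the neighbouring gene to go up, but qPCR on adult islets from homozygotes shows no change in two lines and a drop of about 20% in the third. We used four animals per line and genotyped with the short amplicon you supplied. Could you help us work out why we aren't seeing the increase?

Most likely, the site isn't limiting in adult islets, because repression is redundant or acts at another stage or in another cell type. With four animals, the 20% drop could easily be noise. I would check these in order:

- Sequence several kilobases around the edit by long-range PCR and check copy number, especially in the third line. Our short amplicon can miss a deletion, making an animal look homozygous.
- Check whether the substitution also disrupts an activator site.
- Repeat the qPCR with about eight animals per genotype, using sex-matched littermates and two reference genes.
- Examine embryonic pancreas and acinar tissue by RNA in situ hybridisation, since derepression may appear where the gene is normally off.

If these show nothing, use ChIP to confirm that the repressor binds the wild-type site. A less likely possibility is that a neighbouring factor already blocks the repressor. To test this in a beta cell reporter, mutate an apparent activator site with and without your substitution, and see whether the double mutant restores the lost activity.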